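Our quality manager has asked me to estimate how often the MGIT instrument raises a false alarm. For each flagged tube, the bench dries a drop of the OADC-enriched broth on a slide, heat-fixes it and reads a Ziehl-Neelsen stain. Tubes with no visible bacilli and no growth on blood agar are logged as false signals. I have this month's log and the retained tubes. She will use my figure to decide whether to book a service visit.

My figure depends on those negative smears being true. Heat-fixed broth washes off easily during staining, even with albumin present, so I could blame the instrument for a substantial number of real positives.

I will remake the slides first. I will spread 30–50 µL over a 1 cm circle, dry it fully and heat it at 65°C for 2 hours. The essential addition is UV-C on the uncovered smear, either 10 minutes at about 3.5 mW/cm² in a crosslinker or at least 4 hours under a closed cabinet's germicidal lamp. This makes the albumin already in the broth hold the cells. I will still handle the slides as infectious.

I will check our lamp using a known positive, with paper-shielded partners, and include a dilution because UV can weaken staining. Uninoculated medium will help me judge the extra red debris.

After reading 100 fields at 1,000× on coded slides, I will divide the still-unexplained signals by all flagged tubes. That rate remains provisional until subcultures are read.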